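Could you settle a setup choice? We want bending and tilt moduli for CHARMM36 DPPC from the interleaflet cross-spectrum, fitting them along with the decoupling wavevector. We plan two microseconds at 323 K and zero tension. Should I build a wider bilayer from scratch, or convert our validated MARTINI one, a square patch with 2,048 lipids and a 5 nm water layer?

You would be carrying a size from one model into another, and a size chosen that way assumes the first model's length scales. It causes trouble when the second needs more room than the first provided. That can happen with DPPC, whose leaflets decouple at 0.82 nm⁻¹ in CHARMM36 against about 1.1 in MARTINI. A box that only just suffices in MARTINI then has too few wavevectors for a three-parameter fit.

Yours, though, holds 2,048 lipids, above the roughly 1,800 recommended for CHARMM36 itself. It will be about 25 nm wide, putting five distinct magnitudes below the 0.74 nm⁻¹ fitting limit, where you need at least four. A wider bilayer would add cost and slower modes. Convert the patch you have, equilibrate it, and run and fit as planned.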